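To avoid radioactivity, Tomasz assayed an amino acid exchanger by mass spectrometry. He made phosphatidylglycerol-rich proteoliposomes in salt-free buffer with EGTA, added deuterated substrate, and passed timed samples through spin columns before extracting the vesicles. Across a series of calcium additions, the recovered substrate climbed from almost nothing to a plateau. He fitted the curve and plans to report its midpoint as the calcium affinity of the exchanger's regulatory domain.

That midpoint may describe the lipids. The mass spectrometer sees only substrate that entered vesicles and stayed there through the column. Calcium was the only divalent counter-charge offered to this anionic membrane, so the titration may trace the recovery of working vesicles. A smooth, saturating curve does not exclude that.

Tomasz should form new proteoliposomes with 5 mM EGTA and about 3 mM MgCl₂. He should then repeat the series with free Mg²⁺ fixed near 1.5 mM and put magnesium in the column buffer. Because calcium displaces magnesium from EGTA, each point needs its own totals from a two-metal calculation, and its pH needs checking.

The decisive companion is the same series on the transport domain alone. A similar rise means the regulatory domain is not the cause. If that construct is silent without calcium, he should raise magnesium until uptake plateaus. Regulation requires a wild-type response that both this construct and a folded binding-site mutant lack. Vesicle destabilisation has only been inferred, but a leakage assay would test it.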